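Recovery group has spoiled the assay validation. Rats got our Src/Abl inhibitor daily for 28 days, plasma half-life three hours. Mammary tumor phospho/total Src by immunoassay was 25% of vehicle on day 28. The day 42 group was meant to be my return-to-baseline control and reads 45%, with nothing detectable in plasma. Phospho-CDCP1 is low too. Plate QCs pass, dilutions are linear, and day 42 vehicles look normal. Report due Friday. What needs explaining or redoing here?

Probably nothing needs redoing. Your QCs and vehicles support the assay, and low phospho-CDCP1, a Src substrate, corroborates real, continuing suppression. Plasma clearance doesn't guarantee biological recovery. After weeks of dasatinib, tumor Src and substrate phosphorylation can stay low for one to three weeks, and your inhibitor may behave similarly. The cause is uncertain, so check three possibilities:

1. Treatment for 28 days may leave a lasting change in tumor signaling or cell composition. Compare histology and phospho-Src staining.
2. Drug may persist in tumor. Test leftover day 42 tissue by LC-MS.
3. Increased total Src could lower the ratio, so plot phospho and total separately today.

For Friday, report partial recovery from 25% to 45% of vehicle, with variability and the mechanism unresolved. If return to baseline was an acceptance criterion, document the deviation. Use vehicle lysate without and with phosphatase as high and low controls, and add later recovery points next time.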